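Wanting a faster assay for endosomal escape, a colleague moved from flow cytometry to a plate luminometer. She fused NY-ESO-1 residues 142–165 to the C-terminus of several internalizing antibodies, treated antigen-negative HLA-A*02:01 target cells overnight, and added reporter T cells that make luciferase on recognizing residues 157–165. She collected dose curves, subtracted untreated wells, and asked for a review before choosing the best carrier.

The cargo needs rebuilding before these curves can select a carrier. It stops at 165, the epitope's C-terminal anchor, so the intact fusion may settle into surface HLA without entering anything. Reporter cells respond however the complex formed, and untreated wells cannot correct for a background caused by the fusion itself.

Retain the 15 upstream residues and continue the native sequence to about 178. This 13-residue tail should prevent outside loading and make recognition depend on a proteasomal cut. Avoid tails under seven residues, which can prevent presentation even after delivery. Because that guidance rests on a single epitope and platform, try several endpoints through 180.

Test each at 0.2–1 µM, comparing targets held for 3 hours at 4 °C with targets held for 18 hours at 37 °C. Wash before adding reporters, and keep the strongest construct that responds only after warm incubation. An escape-deficient carrier and HLA-matched cells lacking the receptor should both read at baseline, while TAP knockout should remove much of the light. Then repeat the carrier comparison.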